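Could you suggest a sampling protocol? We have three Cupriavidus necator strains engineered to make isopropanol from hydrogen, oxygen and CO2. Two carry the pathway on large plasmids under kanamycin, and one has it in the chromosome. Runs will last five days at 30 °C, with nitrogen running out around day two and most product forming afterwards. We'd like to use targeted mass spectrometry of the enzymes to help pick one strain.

What shapes my answer is that your cells grow first and do most of their work afterwards. In any process with separate stages, a ranking made in one stage may not survive into the next. The conventional mid-exponential pellet would give you tidy replicates from before most of the isopropanol exists, and could favour a strain whose enzymes don't last.

There is some reason to suspect the plasmid strains. In gas-fed clostridia, plasmid and integrated pathways can supply similar amounts of enzyme early, yet diverge by stationary phase as plasmid expression falls despite selection. That rests on little evidence and has no known cause, so I can't say that Cupriavidus does the same.

Start with a pilot that tracks density, pH and isopropanol for each strain. Then collect triplicates in early exponential phase and again as each enters stationary phase, keeping the gas supply and pH regime alike. Chill, pellet and store at −80 °C. Quantify against peptide standards and calculate each strain's late-to-early ratio, which should be clearly below one if expression is fading. Check the late ranking against day-five titers, and trust the titers in any conflict. If eighteen samples are too many, drop the nine early ones.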